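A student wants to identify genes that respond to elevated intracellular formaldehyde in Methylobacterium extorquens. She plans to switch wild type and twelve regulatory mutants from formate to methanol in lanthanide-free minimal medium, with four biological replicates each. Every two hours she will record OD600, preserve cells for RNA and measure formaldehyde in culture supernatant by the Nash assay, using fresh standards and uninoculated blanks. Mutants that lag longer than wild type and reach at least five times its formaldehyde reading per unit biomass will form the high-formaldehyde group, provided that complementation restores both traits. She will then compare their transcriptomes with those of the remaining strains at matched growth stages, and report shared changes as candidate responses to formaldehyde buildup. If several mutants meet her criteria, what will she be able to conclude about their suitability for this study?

The student wants to study formaldehyde inside cells, but she will choose her strains by what accumulates outside them. How well those agree depends on where the compound is made. Without lanthanides, methanol is oxidized mainly by the calcium-dependent dehydrogenase MxaFI, which sits in the periplasm. Its product can either enter the cytoplasm, where Fae and the tetrahydromethanopterin pathway consume it, or escape into the medium without ever having been inside.

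Several simpler worries are already covered. Fresh standards and uninoculated blanks account for reagent drift and background from the medium. Four replicates make a chance fivefold difference unlikely, and complementation ties both traits to the intended mutation. A qualifying mutant therefore very probably has a real phenotype.

Now imagine two such mutants. One clears cytoplasmic formaldehyde poorly, so it is poisoned, lags and leaks the excess. The other clears it well but is slow to induce assimilation, and it lags while an overactive MxaFI spills formaldehyde outward. Dividing by its low OD600 enlarges the reading further. Both pass her criteria and both are rescued by complementation, yet their cytoplasmic exposure could be quite different.

One might object that formaldehyde crosses membranes readily, so the two pools should match. That does make internal buildup plausible, but rapid consumption can hold the cytoplasmic level below the external one, and regulatory mutations may alter exactly this balance. Nothing in her plan shows that the relationship is the same across thirteen strains. Her comparison group could even contain a mutant with raised internal formaldehyde and an unremarkable supernatant. Matching growth stages would not repair that sorting, and the shared transcripts might reflect a stalled switch to methanol.

She will be able to conclude that these mutations prolong the lag and increase extracellular formaldehyde per unit biomass, which makes the strains promising but leaves their suitability unproven. Before sequencing, she should measure formaldehyde in rapidly harvested, quenched cells from all strains at the RNA time points, correcting for carried-over medium. This only approximates the free cytoplasmic pool, but it is much closer to her question, and she should assign the groups on that basis.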